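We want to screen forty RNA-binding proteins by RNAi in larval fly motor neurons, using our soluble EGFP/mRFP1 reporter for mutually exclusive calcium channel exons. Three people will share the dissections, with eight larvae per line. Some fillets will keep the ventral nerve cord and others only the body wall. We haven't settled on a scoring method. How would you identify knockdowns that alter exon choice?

Your preparations will offer different parts of the cell to measure. When the part sampled varies between batches, any built-in difference between parts can pass for a treatment effect.

Here, body walls supply terminals and cords supply somata, and with reporters like yours the terminals lean further toward the dominant exon. The cause is unknown. Against somatic controls, an inert knockdown scored in terminals could look like a hit, while one that weakens the dominant exon could be missed.

Score every line and its controls in one compartment. Terminals are present in all your fillets, so use identified ones on the same muscle, at fixed settings. Don't convert somatic values, because no general factor is established.

Then repeat controls and hits with the fluorophores exchanged. If R1 is red/green with exon B in red, and R2 is green/red with B in green, the calibrated B:A ratio is sqrt(R1 × R2). Averaging by larva, keep the hits that move toward the same exon in both constructs, and distrust those that move toward the same color.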